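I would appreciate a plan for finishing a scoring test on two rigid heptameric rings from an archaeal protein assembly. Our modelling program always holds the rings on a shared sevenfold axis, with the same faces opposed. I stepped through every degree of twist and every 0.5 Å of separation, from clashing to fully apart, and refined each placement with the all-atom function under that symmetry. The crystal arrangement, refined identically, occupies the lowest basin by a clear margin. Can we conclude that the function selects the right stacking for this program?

The shared axis leaves only two rigid-body variables, twist and separation, and you have scanned both in full. That makes the direct comparison with the relaxed crystal structure appropriate.

A native can win unfairly in ordinary global docking, where short random-start searches scatter across six dimensions and may never enter a deeper false funnel. Replica exchange is then needed to seek competitors before refinement. Your placements are spaced much more closely than the roughly 3–4 Å from which refinement draws poses into a funnel. You also refined all of them, so no coarse score screened out a rival. Replica exchange would only revisit territory you have covered.

Go ahead with the usual analysis. Calculate interface energy as the complex minus the separated rings, and map it over twist and separation. Plot it against interface RMSD as well, treating rotations of 360/7 degrees as equivalent. Report the gap between the native basin and the next best one, and state that the function selects the correct stacking among the coaxial, fixed-backbone arrangements your program allows.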